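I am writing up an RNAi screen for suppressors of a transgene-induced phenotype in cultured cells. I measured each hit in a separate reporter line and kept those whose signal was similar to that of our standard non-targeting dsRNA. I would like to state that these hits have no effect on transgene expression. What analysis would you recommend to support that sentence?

That sentence requires evidence that your control is neutral. One accidental match to a host transcript may be enough to depress the reporter, in which case your retained hits depress it too.

Plate untreated cells, your control and a second, unrelated dsRNA under identical induction. Repeat independently, and estimate each control's per-cell signal relative to untreated cells, with confidence intervals. If everything agrees well within your tolerance, keep your calls. If only your original control falls short, replace it and retest the hits. Until then, state that its neutrality is untested.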